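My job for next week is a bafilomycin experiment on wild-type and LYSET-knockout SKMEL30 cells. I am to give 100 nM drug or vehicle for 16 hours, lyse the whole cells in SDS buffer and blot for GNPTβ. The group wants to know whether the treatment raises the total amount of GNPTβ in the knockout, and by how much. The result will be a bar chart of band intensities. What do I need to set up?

The readout is a whole-cell lysate, and the only question is how much protein it contains. That matters because the cells and the long treatment would otherwise give me pause. Prolonged bafilomycin can leave GNPTαβ staining in the Golgi rather than in lysosomes, although that has not been put into numbers or established beyond this one knockout line. It becomes a problem when someone uses the protein's position after treatment to say where it is normally degraded.

I am making no such inference. SDS will extract GNPTβ from the Golgi and lysosomes alike, and both pools count toward the total. Lysosome isolation and a protease-inhibitor arm would answer a question I haven't been asked, so the ordinary design will do.

1. I'll seed both genotypes at matched density, so that neither is overgrown at harvest.

2. I'll give each 100 nM bafilomycin or the same volume of DMSO for 16 hours, and check that the cells still look healthy.

3. I'll wash them, lyse them directly and measure protein with a detergent-compatible assay.

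4. I'll load equal amounts and probe for GNPTβ, with a GNPTαβ-knockout lysate to identify the right band. I'll also probe for LC3-II, whose accumulation will tell me that the drug was active.

5. I'll measure unsaturated bands, normalize them to a total-protein stain and divide the treated value by the vehicle value for each genotype. The knockout's vehicle band may be only about a third as strong as wild type, so I need to load enough to measure it above background.

6. I'll repeat this with independent cultures and show the individual values on the chart.

I'll go ahead as planned. If the knockout's ratio is reproducibly above one, I'll report that bafilomycin raises total GNPTβ by that factor.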